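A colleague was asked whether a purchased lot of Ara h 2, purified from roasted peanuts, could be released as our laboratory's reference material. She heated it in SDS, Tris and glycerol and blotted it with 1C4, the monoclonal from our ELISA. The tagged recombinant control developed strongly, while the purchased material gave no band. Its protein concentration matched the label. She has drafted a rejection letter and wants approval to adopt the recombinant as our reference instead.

Most people would repeat the blot with a fresh vial and reject the lot if it stayed blank. That would repeat the weakness of this run, which is that the buffer contained no reductant. Under those conditions, 1C4 can give no signal with authentic roasted-peanut Ara h 2 while binding the recombinant well. The control shows only that the detection reagents work. Preserving a disulfide-rich fold for an antibody that succeeds in ELISA sounds sensible, but here it could cost us a good lot. Hold the letter until the following work is done.

1. Prepare a 4× stock of 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a little bromophenol blue in two versions, one containing 300 mM DTT.
2. Combine three volumes of the lot with one volume of each stock, and do likewise for the control. The resulting 75 mM DTT is the change that matters most.
3. Hold the tubes at 95 °C for 10 minutes. Run 2 µg per lane on replicate gels, leaving gaps between reduced and non-reduced samples.
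4. Check one gel by Coomassie staining and transfer another to nitrocellulose.
5. Incubate with 1C4 at 1:1,000, follow with alkaline phosphatase anti-mouse at 1:5,000, and develop with BCIP/NBT.
6. If pooled allergic sera are available, probe a further membrane at 1:10, followed by anti-IgE. Sera recognize several epitopes and depend less on preparation.

Pass the identity check if the reduced lot shows two bands around 16–18 kDa, slightly below the tagged control. If only the stain and sera reveal them, question epitope recognition before alleging absent or misfolded protein. Do not assign the lot's content from its 1C4 intensity relative to the recombinant.

This failure is known only qualitatively, for one antibody, and its cause is unexplained. It gives no grounds for blaming the supplier's roasting or doubting our ELISA.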